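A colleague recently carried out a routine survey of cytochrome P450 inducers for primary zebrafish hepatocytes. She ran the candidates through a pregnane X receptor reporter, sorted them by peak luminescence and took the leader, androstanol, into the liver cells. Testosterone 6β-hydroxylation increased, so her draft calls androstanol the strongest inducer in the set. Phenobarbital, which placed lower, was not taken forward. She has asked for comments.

Measure the candidates' maxima in hepatocytes before naming a winner, and use the reporter only to choose concentrations. Reporter rankings can reverse in these cells, possibly because hepatocytes metabolize steroids and bile salts. Run 48-hour concentration series with vehicle and viability controls, taking phenobarbital to about 3 mM, and compare the tops of the 6β-hydroxylation curves. Although fish lack the constitutive androstane receptor, phenobarbital may well deliver double the activity of androstanol. Support for that expectation is limited, so the draft's ranking should come from these new curves.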